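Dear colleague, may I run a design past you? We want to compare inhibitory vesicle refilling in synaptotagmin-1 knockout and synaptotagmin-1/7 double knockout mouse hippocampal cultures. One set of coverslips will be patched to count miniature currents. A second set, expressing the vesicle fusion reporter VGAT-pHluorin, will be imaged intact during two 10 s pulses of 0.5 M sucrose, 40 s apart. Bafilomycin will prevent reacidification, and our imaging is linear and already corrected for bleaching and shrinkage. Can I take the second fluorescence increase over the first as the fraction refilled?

Yes, you can. The time to worry about this ratio is when both responses are currents collected through a whole-cell pipette. In inhibitory recordings from these knockout cultures, the resistance between pipette and cell roughly doubles from one sucrose pulse to the next. Circuit theory says that this should reduce the second current and make refilling look less complete.

Your sucrose responses will come from intact cells. Their signal reaches a camera without crossing any pipette connection, and the patched coverslips contribute nothing to the ratio.

For each field, select the boutons and subtract the background. Measure the first increase from the resting baseline to the plateau after the first pulse. Because bafilomycin leaves used vesicles bright, measure the second increase from the level immediately before the second pulse. Divide the second increase by the first, summarize by coverslip, and compare the genotypes across independent cultures.

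Run the experiment as designed, and report that ratio as the fraction of the pool refilled at 40 s.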